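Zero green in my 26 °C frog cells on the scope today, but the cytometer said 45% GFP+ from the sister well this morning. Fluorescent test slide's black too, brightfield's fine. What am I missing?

The black test slide puts the problem in the microscope's fluorescence light path, so there's no reason yet to doubt your cells or the 45%. My bet is a closed shutter or a fluorescence light source that isn't on. Brightfield uses a separate lamp, so it would work either way.

Leave the test slide on, choose the 10x objective and GFP filter, turn off the transmitted light and open the fluorescence shutter. Look from the side for a blue spot on the slide, without looking into the beam.

If there's no blue, check that the source is powered and its intensity is above zero, then check both the software shutter and any manual slider, which the last user may have closed. Next, make sure the cube is clicked into position, the field diaphragm is open, any neutral density filters are out and the light guide is seated at both ends. Try another channel too. Light there points to the GFP cube or blue LED, while darkness everywhere points to the source, shutter or an interlock. A mercury lamp that was recently switched off may need 20 to 30 minutes to cool before it relights.

If there is blue and the slide visibly glows, the signal is getting lost on the way back. Check the eyepiece/camera selector, any emission filter wheel and whether the software's GFP preset switches to the wrong port. If you see green by eye but nothing on screen, try a 100 to 500 ms exposure and reset the display scaling.

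If it's still black, restart the controller and software, then call whoever looks after the scope, as the bulb or shutter may have failed. Any other fluorescence scope will do for today.

Once the slide glows, compare your cells with an untransduced well. Cytometers pick up GFP too dim to see by eye, so you may see fewer than 45%, and phenol red-free medium will help.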